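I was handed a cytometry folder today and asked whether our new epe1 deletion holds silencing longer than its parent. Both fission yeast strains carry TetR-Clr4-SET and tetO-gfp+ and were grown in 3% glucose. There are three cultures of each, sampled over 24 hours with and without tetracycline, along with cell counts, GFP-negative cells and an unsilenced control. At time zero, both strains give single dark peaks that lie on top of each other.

My first question is whether a late dark cell means the same thing in both strains. It might not if Epe1 had been lowered through git3Δ or low glucose. Those conditions weaken silencing at this reporter before release, so the later off fraction mixes starting state with inheritance, and no ratio separates them.

Here Epe1 was deleted directly, glucose was plentiful, and the starting peaks coincide in the dark range. The strains began comparably silenced, so I can use the standard analysis.

1. I will apply the same single-cell gate to every file, then fix the off threshold at the 99th percentile of the GFP-negative cells. The unsilenced control shows where full expression lies.

2. I will record each culture's off fraction at every time point and keep the starting overlay for the figure, since it shows that the comparison is fair.

3. I will calculate retention as the off fraction at a given time divided by that culture's off fraction at time zero. With nearly all cells initially dark, the denominator is stable.

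4. I will calculate doublings as log2 of the fold increase in cell number, allowing for dilutions. Then I will plot retention against both hours and doublings, because slower division can make silencing seem more durable.

5. I will confirm that the cultures without tetracycline stay dark, so that I can attribute any rise in GFP to release.

6. I will compare the strains using the three cultures as replicates and show their spread.

I expect the parent to brighten over the day and the deletion to remain mostly off. If that difference holds at equal doublings, I will report that deleting epe1 improves inheritance of silencing at this reporter. These data need no preliminary sort or separate boundary assay to answer the question.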